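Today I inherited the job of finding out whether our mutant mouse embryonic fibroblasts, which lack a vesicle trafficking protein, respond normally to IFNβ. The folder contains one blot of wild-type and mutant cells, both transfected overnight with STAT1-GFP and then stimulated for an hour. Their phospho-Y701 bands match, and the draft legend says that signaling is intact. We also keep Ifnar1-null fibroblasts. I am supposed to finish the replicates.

I cannot support that legend without knowing how much of each band was there before stimulation. Overproduced STAT1 can be phosphorylated independently of the type I receptor, enough to hide even a severalfold defect. More replicates would simply repeat the ambiguity.

My priority is therefore to measure native STAT1 in untransfected wild-type, mutant and Ifnar1-null cells, each with and without IFNβ. Beside them I will run matching sets carrying GFP alone or STAT1-GFP. On lysate blots, I will score each STAT1 species separately, normalize phospho-Y701 to its total, and divide treated by untreated. Wild type should rise clearly and the null should stay around one, which gives me a scale for the mutant.

I must not count on blank null lanes. A tagged band there would mean that DNA-triggered type I interferon cannot be the whole explanation. Equally, the construct may behave perfectly, as it does in some labs. The artifact is sparsely documented and the variation unexplained. If it appears, I will try less plasmid and verify that this actually helps.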